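Can a highly sensitive gene look unresponsive? In legume root nodules, nitrate turns down the genes for leghemoglobin, an oxygen carrier. If control plants receive the customary trace of nitrate, those genes may be partly down already, and the most sensitive lose the most contrast. A small response can thus mean that the baseline includes the treatment.

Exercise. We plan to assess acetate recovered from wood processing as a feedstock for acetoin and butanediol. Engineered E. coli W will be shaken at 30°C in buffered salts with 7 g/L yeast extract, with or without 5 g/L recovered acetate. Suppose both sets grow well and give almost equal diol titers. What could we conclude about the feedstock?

Solution. First ask whether the control really lacks what is being supplied, since a supply shared by both groups narrows the gap between them. Extract corresponds to the trace of nitrate, acetate to the deliberate dose, and diols to the gene response. With this much extract, even pure acetate can add almost nothing. We could conclude that net conversion is poor in this medium, but rejecting the feedstock might waste a good material.

The control is correct, and it is the medium that must change. Simply withholding the supplement, as one would with nitrate, risks stalling growth. Experience with this organism favours mineral medium containing vitamins and about 0.9 g/L aspartate, supplied once. Use a host without ldhA and adhE if available, even for aerobic work. Then compare recovered acetate, pure acetate and no acetate, and judge the feedstock by net diols per gram of acetate consumed.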